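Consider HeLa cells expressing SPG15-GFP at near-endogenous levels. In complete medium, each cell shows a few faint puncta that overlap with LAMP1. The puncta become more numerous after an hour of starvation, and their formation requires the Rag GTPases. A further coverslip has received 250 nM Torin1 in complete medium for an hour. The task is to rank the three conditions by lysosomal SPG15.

The expected order is starved, then fed, then Torin1. To reach it, ask where each treatment leaves mTORC1, since kinase activity falls under both. Starvation releases mTORC1 from lysosomes. Torin1 traps it there, and within the hour AP-5/SPG11/SPG15 becomes mostly cytosolic, losing even its basal puncta. Trapped mTORC1 may exclude the complex, although this mechanism is unproven and the size of the decrease is not precisely known. Check by co-staining for mTOR and counting SPG15 puncta at one threshold, including cells with none. The Torin1-to-vehicle ratio should fall below one.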